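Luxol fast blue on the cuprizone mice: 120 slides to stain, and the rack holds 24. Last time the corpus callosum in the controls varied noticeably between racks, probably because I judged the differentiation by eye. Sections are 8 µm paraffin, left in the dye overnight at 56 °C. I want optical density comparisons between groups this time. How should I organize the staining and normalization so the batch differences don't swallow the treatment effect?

Spread every treatment group evenly across the racks, fix the differentiation time, and include rack in the analysis. Balance matters most, because no normalization can separate treatment from batch if they coincide.

I'd run six racks, each with 20 study slides and two to four reference slides cut serially from one control brain. Randomize positions, split each animal's slides across racks, and match anatomical levels, since cuprizone affects the callosum unevenly.

- Prepare one batch of 0.1% dye for everything, and give each rack a fresh portion for the same time, say 16 hours at 56 °C. Seal the dishes against evaporation and stagger the starts.
- Pilot differentiation on spare control and cuprizone sections. Try 10, 20 and 30 seconds in 0.05% lithium carbonate, followed by 30 seconds in 70% ethanol and a water rinse. Choose the time that clears control gray matter while leaving the callosum strongly blue.
- Use that schedule throughout, with fresh baths and identical agitation. Time the final alcohols too, and skip the counterstain, which adds absorbance.
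- Image with fixed illumination, exposure and white balance, using linear, unsaturated, flat-field corrected images. In the red channel, calculate OD as log10(blank glass intensity / tissue intensity), with regions drawn blind.

Analyze OD in a mixed model with treatment, anatomical level and rack as fixed effects and animal as a random effect, so mice remain your replicates. Use the references to spot a failed rack. If racks differ proportionally, you can instead divide by each rack's mean reference callosal OD, though this adds the references' own noise. Avoid normalizing to cortex, because cuprizone demyelinates that too.

If the pilot shows that a few seconds make a large difference, dilute the lithium carbonate and differentiate for longer. Keep spare sections for repeats or myelin basic protein immunostaining, which is useful confirmation when the effect is small.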